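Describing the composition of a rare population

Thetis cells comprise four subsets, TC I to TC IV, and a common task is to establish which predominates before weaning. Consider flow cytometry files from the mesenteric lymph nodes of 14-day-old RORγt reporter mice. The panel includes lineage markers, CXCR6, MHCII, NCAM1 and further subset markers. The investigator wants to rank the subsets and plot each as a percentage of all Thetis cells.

Every percentage depends on a complete TC I count. Because this subset makes little RORγt, a shared reporter-positive parent gate omits close to half of it here, inflating the other shares and possibly changing the ranking. RORγt fate mapping recovers only a minority of the omitted cells.

Give TC I a separate branch, defined as lineage-negative, CXCR6−, MHCII-high and NCAM1+, whatever the reporter signal. Count TC II–IV through the conventional RORγt gate, ensuring that no event is counted twice. Then divide each subset's count by the sum of all four and multiply by 100.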